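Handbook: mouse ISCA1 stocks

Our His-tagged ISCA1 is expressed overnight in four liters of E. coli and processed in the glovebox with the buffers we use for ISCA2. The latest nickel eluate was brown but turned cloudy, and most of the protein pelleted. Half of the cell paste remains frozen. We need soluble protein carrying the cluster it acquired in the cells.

Blaming the construct could be wrong, because ISCA1 can precipitate anaerobically yet remain soluble and loaded in air.

1. Purify half the remaining paste in each atmosphere with identical buffers, because labs' results are mixed.
2. Compare UV-visible spectra first, since air can change cluster type or site without unloading the protein.
3. If they differ, default to the glovebox. If they match, choose whichever recovers more soluble, loaded protein.
4. If only air works, verify cluster type by whole-cell Mössbauer spectroscopy, since you lack a reference.
5. Keep transfer assays anaerobic to protect acceptors.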